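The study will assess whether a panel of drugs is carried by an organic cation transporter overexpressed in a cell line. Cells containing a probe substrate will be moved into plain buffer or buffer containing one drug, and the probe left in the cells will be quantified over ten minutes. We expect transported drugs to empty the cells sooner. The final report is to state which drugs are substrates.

These readings arise from the probe's loss during washout, which an external substrate can either speed or slow. In OCT1-overexpressing HEK293 cells, sumatriptan roughly doubles dobutamine retention even well below its own uptake Km, probably by inhibiting export. Scoring only acceleration could therefore miss substrates, so we will check both directions for each pair.

Cells will receive 1 µM probe for 60 minutes, two washes with 37 °C buffer, and then buffer with or without 10 µM drug. Time-zero and sub-minute samples will verify loading and capture early loss. The endpoint is remaining probe with drug divided by remaining probe with buffer at 2, 5 and 10 minutes.

Expressing and empty-vector cells, loaded to similar levels, will also have both cells and buffer assayed at 0 and 2 minutes. Slowing restricted to expressing cells requires the transporter, if only for drug entry, whereas slowing in both suggests another route.

Transporter-dependent acceleration will count as trans-stimulation. Every other drug will be listed as unresolved and tested for direct uptake before it can be called a non-substrate.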